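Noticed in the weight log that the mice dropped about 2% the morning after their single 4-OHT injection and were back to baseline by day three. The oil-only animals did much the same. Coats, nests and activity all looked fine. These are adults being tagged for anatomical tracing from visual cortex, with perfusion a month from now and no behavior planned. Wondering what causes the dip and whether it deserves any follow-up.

The dip is harmless and needs no follow-up. Two percent is about half a gram in an adult mouse, which is within normal daily variation from gut contents and hydration.

Since the oil-only animals did the same, the likely cause is the handling and oil injection making them eat and drink a little less that night, rather than the 4-OHT. With weights back by day three and normal coats, nests and activity, there's no reason to expect any effect on your labeling or tracing a month from now.

Carry on with routine checks and perfuse as planned.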